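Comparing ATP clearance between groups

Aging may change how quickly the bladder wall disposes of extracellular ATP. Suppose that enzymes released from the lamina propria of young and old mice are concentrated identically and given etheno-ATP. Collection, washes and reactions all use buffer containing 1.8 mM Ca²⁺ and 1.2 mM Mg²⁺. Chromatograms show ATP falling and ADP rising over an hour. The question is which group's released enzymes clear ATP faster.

Ion effects need separating when calcium is withdrawn. With EGTA and magnesium, this mixture can consume ATP faster yet stop consuming ADP, contrary to expectations from NTPDase1. Laboratories differ on this, so check each substrate individually whenever you make that change. Here both ions stay constant throughout, and the standard comparison is sound. Calculate ATP remaining as 100 × ATP / total etheno-purines, plot it against time beside an enzyme-free control, and compare whole curves with each mouse as one replicate. The steeper decline indicates faster clearance.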